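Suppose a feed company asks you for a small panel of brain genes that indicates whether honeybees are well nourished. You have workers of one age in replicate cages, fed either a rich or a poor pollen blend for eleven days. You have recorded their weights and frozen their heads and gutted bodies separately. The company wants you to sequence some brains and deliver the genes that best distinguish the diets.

Your panel could end up detecting maturation. Even in a dark incubator, some workers become forager-like within about a week, and their share varies widely between cages. So, before selecting brains, measure the hydrocarbons on those bodies and see which bees group with real nurses and which with real foragers. Back that up with weights and hypopharyngeal glands, both reduced in forager-like bees. Then balance states across diets. If diet itself changes the mix, sample randomly, and show the company which genes distinguish the diets before and after accounting for state.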